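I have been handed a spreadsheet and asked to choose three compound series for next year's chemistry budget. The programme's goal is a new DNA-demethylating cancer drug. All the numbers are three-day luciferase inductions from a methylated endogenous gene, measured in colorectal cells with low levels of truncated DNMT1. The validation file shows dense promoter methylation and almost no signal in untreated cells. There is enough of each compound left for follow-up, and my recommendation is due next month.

Most people would fund the three brightest series, but I could end up optimizing HDAC or EZH2 inhibitors that way. With this sort of DNMT1 allele, those can give tenfold induction or more without removing methylation, probably because repressors are poorly recruited. The validation file cannot exclude that.

I will bisulfite-sequence the promoter after compound and vehicle treatment, and nominate only series that reduce methylation. The evidence for such priming is narrow, so I will also compare our line with parental cells after 72 hours of 1 µM tazemetostat or 300 nM mocetinostat.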